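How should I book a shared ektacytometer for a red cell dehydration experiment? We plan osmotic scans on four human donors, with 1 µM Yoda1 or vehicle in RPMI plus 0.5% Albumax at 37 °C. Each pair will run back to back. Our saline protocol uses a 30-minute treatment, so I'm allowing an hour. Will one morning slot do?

Instrument drift is what people usually raise, but back-to-back pairs cover that. Look instead at how you've carried a waiting time from one environment into another. If the response runs more slowly in the second, you stop watching before there's anything to see. Enzymologists meet this when a folding helper delays the assembly of an enzyme's subunits: early rates suggest that little has refolded, though activity climbs later.

Your one-hour scan is that early rate, and it could persuade you that Yoda1 leaves hydration untouched. By osmotic fragility, 1 µM acts within 30 minutes in saline containing 2 mM calcium, but needs about 6 hours in RPMI/Albumax, with nothing evident through roughly 3. The medium's lower calcium is the probable reason. Your instrument might catch smaller changes sooner, so its onset needs checking.

Book a full day and the following morning. Scan treated and vehicle cells at 0.5, 3, 6 and 24 hours, staggering donors to suit the run time. Add a 30-minute treatment in the calcium saline as a positive control, which should shift the scan toward lower osmolality.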